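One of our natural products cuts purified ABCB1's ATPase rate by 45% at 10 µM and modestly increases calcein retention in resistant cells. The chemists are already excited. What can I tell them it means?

You can tell them it's a promising hit, consistent with ABCB1 inhibition, but that the mechanism and potency are still open. A slowly transported substrate can also lower ATPase activity and compete with calcein-AM. Nor does 45% at one concentration imply an IC50 near 10 µM, since the effect might already have plateaued.

Before they start on analogues, I'd do the following:

- Run a curve from about 10 nM to 50 µM, solubility permitting, on both basal and verapamil-stimulated activity. Match the DMSO and include 1 µM tariquidar.
- Spike the compound into phosphate standards, or ADP for a coupled assay, and check for fluorescence or calcein quenching. Natural products often interfere with readouts.
- Retest after a hard spin and against an unrelated membrane ATPase to catch aggregation or nonspecific membrane effects.
- Repeat the calcein assay alongside parental cells, with a viability check, and express the result as a percentage of the tariquidar response. A specific effect should largely disappear in the parental line, so do this first.

If those hold up, test whether a nontoxic dose restores paclitaxel sensitivity, which would justify some chemistry. To find out whether the compound is itself transported, measure its cellular accumulation by LC-MS with and without tariquidar.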